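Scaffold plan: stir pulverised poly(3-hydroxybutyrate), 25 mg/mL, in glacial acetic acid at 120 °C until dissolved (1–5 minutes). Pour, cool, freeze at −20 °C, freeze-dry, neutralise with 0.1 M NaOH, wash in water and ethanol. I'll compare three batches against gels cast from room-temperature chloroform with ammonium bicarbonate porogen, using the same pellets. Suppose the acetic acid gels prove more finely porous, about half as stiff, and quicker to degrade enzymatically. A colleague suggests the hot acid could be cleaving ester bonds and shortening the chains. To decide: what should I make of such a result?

Using the same pellets guarantees the same starting polymer, but the two routes treat it differently. Chloroform at room temperature, ammonium bicarbonate, water and ethanol should leave the backbone largely intact. Acetic acid near its boiling point is also a reagent, able to cleave esters by acidolysis and to catalyse hydrolysis by traces of water.

The exposure is brief and the acid nearly dry, but very little reaction is needed. A 300 kDa chain has roughly 3,500 ester bonds, and one cut per chain halves the number-average mass. Even 0.1% water supplies hundreds of molecules per chain, and exposure continues during cooling. Some shortening is therefore likely, and may vary between one and five minutes of heating. Halving stiffness by this route alone would need much heavier damage, because the modulus of this semicrystalline polymer depends weakly on length while chains remain long. Moderate shortening could still alter gel formation, strut integrity and degradation.

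The NaOH also does more than neutralise. It hydrolyses polyester surfaces, leaving carboxylate and hydroxyl groups that improve wetting. A short, cool wash at 0.1 M should remove little material, but a long soak could thin fine walls and change enzyme access, and only the acid gels receive it.

Finally, cooling and freezing set crystallinity and solid fraction as well as pore size. Foam stiffness scales roughly with density squared, so about 30% lower density would alone halve it. Finer pores readily explain faster enzymatic attack through greater surface area, but do not inherently make a foam softer.

The result would show a real difference between two processes, without establishing that finer pores caused it or that the polymer is unchanged. The colleague is probably right that some cleavage occurs, though its contribution needs measuring. Compare molecular mass by size-exclusion chromatography for pellets, powder, chloroform gels and acid gels before and after NaOH, alongside density and crystallinity. If it has fallen appreciably, cast acid-treated polymer by the chloroform route to separate chain length from architecture.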